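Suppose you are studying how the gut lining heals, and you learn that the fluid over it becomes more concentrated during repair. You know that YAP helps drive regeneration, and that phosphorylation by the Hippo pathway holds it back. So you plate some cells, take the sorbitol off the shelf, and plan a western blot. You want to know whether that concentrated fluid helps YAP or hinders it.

A quick experiment could tell you that the fluid inhibits YAP when it may do the opposite. You would borrow a standard dose, 0.2 to 0.5 M, activate LATS, and watch phosphorylation climb. But a mouse colon healing after dextran sulfate sodium gains only about 100 milliosmoles per kilogram. That is 0.1 M sorbitol, and down there the response runs the other way. Phosphorylation falls and target genes come on. The kinase responsible is OXSR1, and NLK, which you may know from severe stress, seems unnecessary.

So subtract healthy from injured osmolality, and use that number as your millimolar sorbitol dose. For the colon, give 0.1 M for twenty minutes alongside a plain medium control. Measure phospho-S127 and phospho-S381 against total YAP, and confirm with CTGF and CYR61 transcripts. Please don't double the dose for a prettier blot, because you may flip the result.

Now, the evidence is thin, and results elsewhere are mixed. Try 0, 0.05, 0.1, 0.2 and 0.4 M side by side, and see whether your own cells change direction.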